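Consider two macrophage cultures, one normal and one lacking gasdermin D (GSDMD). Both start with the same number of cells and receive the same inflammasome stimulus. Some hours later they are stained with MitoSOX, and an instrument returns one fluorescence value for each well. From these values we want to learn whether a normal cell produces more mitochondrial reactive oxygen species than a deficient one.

After blank subtraction, a well's signal is approximately F = N × r × s, where N is the number seeded, r the fraction retained, and s the signal per retained cell. Equal seeding gives:

F(WT)/F(KO) = [r(WT)/r(KO)] × [s(WT)/s(KO)]

We want the second factor but observe the product. Since wild-type cells undergo pyroptotic rupture, the first factor falls below one. If it is one half, a true twofold difference reads as equality.

We therefore need equal retention without disabling GSDMD. Measuring sooner risks missing the response, and choosing dye-excluding cells discards those with pores. Glycine meets the requirement because it suppresses rupture and leaves pores working.

This dictates the design. Prepare both genotypes, resting and stimulated, with and without 5 mM glycine. Add it an hour before stimulation and keep it in every solution through staining, washing and reading.

Next, establish that the first factor is near one. SYTOX passes through pores, whereas lactate dehydrogenase (LDH) escapes on rupture, so assay supernatant LDH before staining:

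Percent release = 100 × (sample − unstimulated)/(fully lysed − unstimulated)

With glycine, the genotypes should roughly agree. The whole argument depends on this. Start at six hours, and use less time or stimulus if they disagree. Count cells too, since glycine cannot prevent detachment or apoptosis.

Obtain F by loading 2 µM MitoSOX for 30 minutes at 37°C, washing gently, and reading in imaging buffer at 510/580 nm. Divide by resting F for the same genotype and glycine condition. If lysis concealed a difference, glycine should uncover a wild-type excess, tested as the two-way ANOVA interaction across independent experiments. Equality despite matched retention argues against a large effect at that time.

Finally, s must reflect mitochondrial oxidants. Check that glycine leaves the baseline alone, that 20 µM MitoTEMPO added an hour before stimulation lowers the response, and that images are not dominated by nuclear dye. Experimental support is thin, so verify protection for each trigger. Nothing here distinguishes direct mitochondrial damage from the consequences of plasma membrane pores.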